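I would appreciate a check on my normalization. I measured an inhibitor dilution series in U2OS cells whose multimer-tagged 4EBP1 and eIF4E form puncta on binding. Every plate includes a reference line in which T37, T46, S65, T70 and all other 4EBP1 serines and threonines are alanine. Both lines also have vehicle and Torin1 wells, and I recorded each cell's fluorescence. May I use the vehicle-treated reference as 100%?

Yes, normalize as planned. A reference can fall short of the maximum when only the four major sites are mutated, because that construct still gains puncta under mTORC1 inhibition. Yours has no serines or threonines left, so that concern does not apply.

Using the percentage of punctate cells in matched fluorescence bins, calculate 100 × (treated − vehicle) / (reference − vehicle), where treated and vehicle are wild-type values. Experience with these mutants varies between labs, so confirm from your existing wells that the reference is equally high with and without Torin1.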